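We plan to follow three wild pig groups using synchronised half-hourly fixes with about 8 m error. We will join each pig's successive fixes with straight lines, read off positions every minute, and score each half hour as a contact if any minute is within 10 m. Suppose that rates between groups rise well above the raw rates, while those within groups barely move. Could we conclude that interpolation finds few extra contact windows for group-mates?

An unchanged total can conceal gains cancelled by losses, which matters when paths are reconstructed individually and compared over short distances. With fitted movement models, group-mates can lose recorded contacts, probably because each smoothed track strays a few metres from its own fixes.

For that to happen, the track has to be able to leave the fixes. Your straight lines pass through every one, and the fixes are simultaneous. Any pair recorded within 10 m is therefore still within 10 m at that minute, and its window still counts. There are no losses for gains to hide behind.

So yes, your reading holds. Report that this interpolation adds few contact windows within groups, and that its proportional effect is mainly on pairs from different groups.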